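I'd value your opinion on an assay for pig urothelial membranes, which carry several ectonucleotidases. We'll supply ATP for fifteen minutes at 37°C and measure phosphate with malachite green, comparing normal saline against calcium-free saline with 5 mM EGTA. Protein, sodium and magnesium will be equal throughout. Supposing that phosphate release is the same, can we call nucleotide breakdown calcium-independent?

Your readout adds together the output of consecutive reactions. When different enzymes contribute to one total, a gain at one step can conceal a loss at another. Both ATP and ADP hydrolysis supply your phosphate, so you could report no calcium effect where there are two opposing ones.

Soluble enzymes from mouse bladder lamina propria can split in this way: with EGTA and magnesium, ATP goes faster, ADP hydrolysis stops, and ADP accumulates. The explanation remains open, other labs report mixed results, and your membranes may differ.

To find out, give identically washed membranes 2 µM etheno-ATP or etheno-ADP in separate tubes, in each saline. Follow the individual species by fluorescence HPLC for an hour, sampling every two minutes at first. Claim calcium independence only if neither substrate's time course changes.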